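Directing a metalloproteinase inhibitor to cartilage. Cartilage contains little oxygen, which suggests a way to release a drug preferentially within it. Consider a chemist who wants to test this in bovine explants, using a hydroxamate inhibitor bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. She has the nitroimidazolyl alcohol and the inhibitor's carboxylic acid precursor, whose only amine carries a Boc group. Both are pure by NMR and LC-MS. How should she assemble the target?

Build the hydroxamic acid before attaching the nitroimidazole. It is tempting to turn the alcohol into an O-substituted hydroxylamine and acylate that, since the position of attachment is then certain. This particular hydroxylamine is unstable, however, and neither chilling nor quick use can be assumed to save it.

Treat the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, followed by 2 equivalents of hydroxylamine hydrochloride for 18 hours. Meanwhile, convert the alcohol to its chloride, a potent alkylator. Stir the isolated hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride, and allow 18 hours at room temperature. Begin with 1.0–1.1 equivalents of each. This base and solvent can react uncontrollably, so work on a small scale without heating.

With other nucleophilic nitrogens protected, O-alkylation gives about 70–85%. Experience across scaffolds is thin, so run a pilot. Verify the oxygen-bound methylene by carbon NMR, remove Boc with trifluoroacetic acid and triisopropylsilane in dichloromethane, and purify by reversed-phase HPLC.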